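Can a molecule fail because of what you left in? When the outer portion of the receptor CD19 is displayed on yeast, a short greasy stretch at one end sharply reduces how much reaches the surface, probably by making it clump inside the cell. Trim that stretch and display improves.

The wider pattern is that a retained piece can conceal what the rest can do, so taking more away sometimes gives more back.

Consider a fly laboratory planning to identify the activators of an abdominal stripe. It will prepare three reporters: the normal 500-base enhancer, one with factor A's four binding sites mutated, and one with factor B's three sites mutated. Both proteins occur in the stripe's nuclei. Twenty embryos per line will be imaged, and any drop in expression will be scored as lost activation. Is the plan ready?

Each mutant retains the other factor's sites, much as the receptor retains its greasy end. If B represses whenever A cannot bind, the A mutant goes dark although the remaining DNA can still drive a stripe. The laboratory would overcount activators and miss a repressor. And whereas trimming the receptor reveals the culprit directly, mutating B's sites alone may reveal nothing, or even weaken the stripe a little, because A was already holding B off.

The plan therefore needs a fourth reporter, with both sets of sites mutated, even if the A mutant is already blank. Stain all four together and measure against a co-stained reference. If removing B's sites does little to the normal enhancer but revives the A mutant, A's sites are countering repression. Assign neither factor a role until that comparison is made.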